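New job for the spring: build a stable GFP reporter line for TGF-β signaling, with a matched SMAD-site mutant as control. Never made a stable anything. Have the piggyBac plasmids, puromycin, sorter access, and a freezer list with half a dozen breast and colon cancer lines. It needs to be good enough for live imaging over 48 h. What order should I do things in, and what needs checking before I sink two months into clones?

Check first that your cells respond to TGF-β, because many of these lines don't. SW480 and HT-29 lack functional SMAD4, MDA-MB-468 has deleted it, and HCT116 has mutant TGFBR2. MDA-MB-231 is a good bet, though motile, so include a nuclear marker for tracking.

Spend two weeks on mycoplasma testing, line authentication, plasmid sequencing and a puromycin kill curve (0.25 to 4 µg/ml). Confirm phospho-SMAD2/3 after an hour of 2 to 5 ng/ml TGF-β1, then test both reporters transiently. You'll want destabilized GFP to see signaling switch off, and puromycin resistance on its own constitutive promoter.

Transfect both constructs in parallel at about 3:1 transposon to transposase. Start selection at 48 hours and continue until a no-transposase control dies, usually within two weeks. Freeze the pools, then sort the reporter for GFP-positive cells after induction and, a week later, for dim cells without it. The mutant shouldn't induce, so sort it on a constitutive marker or keep it as a pool, and compare copy number by qPCR.

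Pools may be enough, and they average out insertion effects. If responses are too uneven, screen about 20 clones and keep three. Before cloning, run a full 48-hour movie every 20 to 30 minutes to check phototoxicity, including 10 µM SB431542 wells to reveal background from serum and autocrine TGF-β.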